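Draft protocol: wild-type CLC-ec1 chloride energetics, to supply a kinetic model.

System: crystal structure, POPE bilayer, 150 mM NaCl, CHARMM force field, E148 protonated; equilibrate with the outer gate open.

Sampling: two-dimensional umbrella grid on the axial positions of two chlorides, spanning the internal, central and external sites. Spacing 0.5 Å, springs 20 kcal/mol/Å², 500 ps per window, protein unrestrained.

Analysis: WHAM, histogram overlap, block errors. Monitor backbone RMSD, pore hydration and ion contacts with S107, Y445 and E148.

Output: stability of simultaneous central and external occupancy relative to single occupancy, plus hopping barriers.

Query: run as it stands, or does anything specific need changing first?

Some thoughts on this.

A spring of 20 kcal/mol/Å² gives a positional spread of about 0.12 to 0.17 Å, depending on the convention. Overlap at 0.5 Å spacing will be thin, but the planned histograms will expose any gaps. Protonating E148 and opening the gate appropriately frees the external site. Fixed charges limit absolute accuracy, though that is a general qualification rather than a reason to redesign the run.

The weaker assumption is that everything else equilibrates within 500 ps. Local water and hydrogen bonds often can, and they are being monitored. A buried side chain facing a barrier of 5 to 7 kcal/mol, however, needs nanoseconds to hundreds of nanoseconds to turn. Leaving the protein unrestrained would still leave most windows in their starting rotamer.

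That matters if such a residue is coupled to the ions. Beyond the three being watched, the clearest candidate is the conserved F357, whose backbone helps form the external site and whose ring lies beside the pathway. Its rotation could reshape the region where two repelling chlorides must sit only a few ångströms apart. If single and double occupancy favour different rotamers, the surface would describe whichever was inherited from equilibration. A bias of just 1.4 kcal/mol changes an occupancy ratio or hopping rate tenfold. Backbone RMSD and the listed contacts could look normal throughout, and block errors would be small precisely because the ring never moved.

The protocol should therefore be changed first to sample the F357 χ1 torsion explicitly. Inadequate rotamer sampling is very likely, while its energetic effect is less certain. Calculate the torsional free energy with one and with two bound chlorides, run the ion grid in each populated rotamer, and combine the surfaces using those relative free energies. If rotation proves slower than hopping, retain the rotamers as separate states in the kinetic model.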